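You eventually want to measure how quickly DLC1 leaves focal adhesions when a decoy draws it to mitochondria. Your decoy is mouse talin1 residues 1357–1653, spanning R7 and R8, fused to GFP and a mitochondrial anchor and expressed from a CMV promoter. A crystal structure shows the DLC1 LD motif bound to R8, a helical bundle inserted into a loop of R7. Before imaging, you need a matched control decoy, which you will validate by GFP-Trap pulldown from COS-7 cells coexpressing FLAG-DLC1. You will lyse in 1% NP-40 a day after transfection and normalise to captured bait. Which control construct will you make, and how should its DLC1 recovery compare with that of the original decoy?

Think about what the control must do during imaging. It should reach mitochondria at similar levels and resemble the decoy as closely as possible, while failing to attract DLC1. The structure places the binding site on R8, so that is where we intervene.

A GFP anchor alone would lose binding, but it would also lose every other property of the talin fragment. Truncating at R8 would remove part of R7, because the chain returns to complete that bundle. An internal deletion could preserve R7, yet would still discard a whole domain. Surface substitutions give a closer match.

The LD motif forms a helix whose acidic residues meet a basic patch on R8. Reversing charges in that patch should repel it. Could this unfold the bundle? That is unlikely if we choose exposed lysines and leave the hydrophobic core alone. Other partners using the same surface, such as paxillin, may also be lost, which limits later interpretation but does not spoil this validation.

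Could DLC1 come down indirectly through endogenous talin? Your fragment lacks the dimerisation helix, so that route seems minor. NP-40 should dissolve the mitochondrial membrane, making capture of intact organelles unlikely, and normalising to bait handles modest expression differences. Strong CMV expression matters somewhat more, since abundant proteins can sustain a weakened interaction. We should therefore allow for some residual recovery.

I would make the same 1357–1653 decoy, with identical GFP, anchor and promoter, carrying the two charge reversals K1530E and K1544E in R8. Before ordering it, confirm on the structure that both residues face the peptide under your numbering. Include a GFP anchor sample in the pulldown to define background. I expect the mutant to recover much less FLAG-DLC1 per unit of bait than the original, probably approaching that background. I am fairly sure of a substantial drop, and less sure that binding will disappear completely.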